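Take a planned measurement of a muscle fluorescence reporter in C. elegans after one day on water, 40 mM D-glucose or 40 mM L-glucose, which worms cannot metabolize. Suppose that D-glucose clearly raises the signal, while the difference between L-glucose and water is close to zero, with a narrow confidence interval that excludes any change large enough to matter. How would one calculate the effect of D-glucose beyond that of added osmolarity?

Begin with what contributes to each group's mean. Let B be the baseline, O the effect of the added osmolarity, and G and X the nonosmotic effects of D-glucose and L-glucose. Treating the contributions as additive gives three equations for the water, D-glucose and L-glucose means:

W = B

D = B + O + G

L = B + O + X

It follows that D − L = G − X, so the customary subtraction recovers G when X is negligible.

That condition fails for the reporter of the insulin-like gene ins-1 in the worm's BAG sensory neurons. A day on 40 mM L-glucose lowers that reporter, although equimolar sorbitol does not. Whenever L departs from W, a separate solute is needed to tell O from X.

In the muscle case, L − W is tightly confined near zero. These worms receive the full osmotic load without a change in signal, which leaves no L-glucose response to divide up or misattribute. L-glucose is an adequate control for this reporter at this dose. Calculate D − L with its confidence interval and report it as the effect beyond osmolarity.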